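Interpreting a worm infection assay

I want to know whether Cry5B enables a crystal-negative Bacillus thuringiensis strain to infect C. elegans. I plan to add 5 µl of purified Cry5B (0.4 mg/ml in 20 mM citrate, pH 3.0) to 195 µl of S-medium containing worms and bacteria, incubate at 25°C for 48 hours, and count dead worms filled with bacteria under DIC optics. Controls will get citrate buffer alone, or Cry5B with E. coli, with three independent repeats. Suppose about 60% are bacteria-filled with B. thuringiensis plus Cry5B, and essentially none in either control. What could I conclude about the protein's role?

The protein arrives in acid, which could itself stress worms or bacteria. However, the fortyfold dilution gives 10 µg/ml Cry5B and only 0.5 mM added citrate, against roughly 50 mM phosphate in S-medium. The pH shift will be slight, and the buffer control receives the same addition, so this effect does cancel.

The E. coli comparison is less exact, since the two bacteria differ as food and in their ability to grow in a carcass. An absence of bacteria-filled worms there does not mean that Cry5B is harmless alone, and in principle Bacillus might merely occupy worms killed by toxin. That would require this dose to kill most animals early enough for them to fill by 48 hours. Cry5B intoxication alone usually kills more slowly, so this is the less likely reading, and total deaths in the E. coli wells would show its extent.

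The supported conclusion is that Cry5B enables this crystal-negative strain to infect C. elegans lethally under these conditions. Neither the bacterium alone nor the protein with E. coli produces that outcome, and externally supplied protein suffices without a crystal. Intestinal pore formation is the likely route, although this assay does not demonstrate the mechanism.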